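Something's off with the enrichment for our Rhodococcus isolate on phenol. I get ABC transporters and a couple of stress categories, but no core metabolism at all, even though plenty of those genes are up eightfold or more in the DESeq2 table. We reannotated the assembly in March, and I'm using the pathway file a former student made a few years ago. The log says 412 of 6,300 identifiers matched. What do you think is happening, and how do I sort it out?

Your pathway file almost certainly uses the old locus tags, while your DESeq2 table uses the March ones. With only 412 of 6,300 identifiers matching, the test saw under 7% of the genome, so set aside the current results, including the transporter and stress hits.

To confirm, look up a few of the eightfold genes in the pathway file, then compare some matched and unmatched identifiers. If they differ only by a prefix or version suffix, or one file uses protein accessions or gene names, reformatting or converting through the GFF will do. Check that the matches describe the same products, because reannotation can reuse a number for a different gene.

I'd rebuild the file regardless. Run the March proteins through eggNOG-mapper or KofamScan, map the KO assignments to KEGG pathways and modules, and use exactly the identifiers in your count table. Expect roughly a third to half of the genes to get a KO, and fewer to get a pathway. If the student's file contains valuable manual curation, transfer it by reciprocal best protein hits, or by coordinates if the assembly is unchanged.

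Then rerun with up and down genes separately, using adjusted P below 0.05 and a twofold cutoff, against a background of tested genes with pathway annotations. The enricher function in clusterProfiler accepts a custom table. Look for benzoate degradation and degradation of aromatic compounds, since KEGG has no dedicated phenol map.

If those are still missing, check that phenol hydroxylase, the catechol dioxygenases and the downstream genes received KOs, and try GSEA ranked by the Wald statistic. Save the new pathway file alongside its GFF so the versions stay together.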